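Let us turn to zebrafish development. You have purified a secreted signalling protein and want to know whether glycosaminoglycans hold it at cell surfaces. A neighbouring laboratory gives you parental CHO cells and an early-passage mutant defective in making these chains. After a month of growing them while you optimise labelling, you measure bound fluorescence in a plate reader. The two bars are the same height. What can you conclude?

Announcing glycosaminoglycan independence could send you hunting for another receptor when your control has simply failed. Cells that make heparan sulfate, or HS, can be present in a young mutant stock and overrun it within weeks. We do not know how commonly. If their fraction is f, your difference in means is multiplied by one minus f. When nine cells in ten are positive, ninety percent of the effect disappears, and the plate reader gives no warning.

So look at individual cells, at the passage you assay. Give them an hour to recover from trypsin, stain both lines with anti-HS antibody, and run flow cytometry with viability and secondary-only controls.

If the mutant contains positive cells, seed 0.5–1 cell per well, verify single colonies, and screen about twenty. Freeze a negative clone and a positive sibling. Compare their binding on ice, subtracting each clone's unstained median, and restain every time.

Equal binding above background supports HS independence only when one culture is uniformly negative and the other positive. Until then, your bars are inconclusive.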